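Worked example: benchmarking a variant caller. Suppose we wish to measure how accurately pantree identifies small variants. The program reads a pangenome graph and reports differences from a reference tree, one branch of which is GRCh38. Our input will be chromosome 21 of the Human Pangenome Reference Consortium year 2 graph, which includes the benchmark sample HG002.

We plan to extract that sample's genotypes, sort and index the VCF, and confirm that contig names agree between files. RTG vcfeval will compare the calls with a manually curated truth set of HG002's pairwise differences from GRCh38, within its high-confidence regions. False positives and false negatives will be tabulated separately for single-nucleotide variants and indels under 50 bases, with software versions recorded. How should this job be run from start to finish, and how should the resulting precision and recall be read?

Run pantree, extract HG002, and set aside and count records whose reference allele lies off GRCh38. Sort, index and run vcfeval within the confident regions, applying the size cutoff after matching. Then reconstruct HG002's graph haplotypes around each discrepancy and compare them with the truth haplotypes. Read the raw precision, TP/(TP+FP), and recall, TP/(TP+FN), as concordance that probably understates accuracy.

The reason is that the two files define variants differently. Ordinarily this would be harmless, because vcfeval replays calls onto the reference and recognises equivalents such as shifted indels. However, pantree can describe an allele as an insertion plus a further variant inside that insertion. The nested record has no GRCh38 reference allele and cannot be replayed. The remaining insertion then mismatches the truth, producing both a false positive and a false negative even though HG002's path is correct.

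Expect this mainly among indels and in tandem repeats, with isolated SNVs little affected. Stratify by repeat content, and report discrepancies with identical reconstructed sequence separately from real errors.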